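A few micrometres of focus decide whether a laser weld in a fly embryo lasts. Aimed at the boundary between tissue and surrounding membrane, the beam pins them together. Aimed slightly deeper, it makes an anchor that later pulls free, so development can seem not to need the supposedly blocked movement.

Microbiologists meet something similar when timing the bursting of membrane bulges on antibiotic-treated bacteria. Flowing liquid detaches some bulges, which linger, probably contributing to longer measured lifetimes. In both fields, an unnoticed separation changes what the observation means.

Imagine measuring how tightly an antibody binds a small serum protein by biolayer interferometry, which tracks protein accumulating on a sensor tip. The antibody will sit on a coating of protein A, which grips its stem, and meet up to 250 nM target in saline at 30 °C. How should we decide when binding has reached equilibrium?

Waiting for a flat line presumes that the starting layer stays put, but wherever attachment can fail, a steady total may hide both arrivals and departures. Protein A is our weld, and the target is the disturbance. Escaping antibody could make binding appear finished too soon, at too low a level.

Although nothing is tugging here, some antibodies leave protein A faster after catching their target, for reasons still unproven. An antibody-coated reference in plain buffer misses that extra loss. So watch equally loaded tips in 250 nM target, unrelated protein and buffer for up to two hours. If only the target trace sinks faster than the reference, bond the antibody covalently to the sensor and measure there. Accept a long run's plateau on protein A only when the covalent version agrees.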